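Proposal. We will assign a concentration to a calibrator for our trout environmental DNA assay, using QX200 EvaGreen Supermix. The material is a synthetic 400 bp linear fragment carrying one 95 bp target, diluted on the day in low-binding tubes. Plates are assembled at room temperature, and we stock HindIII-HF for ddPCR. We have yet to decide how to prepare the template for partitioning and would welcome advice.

Review. Bench assembly with that enzyme made me pause, because a reaction moved out of its normal buffer and temperature can stall without any sign. In this supermix, HindIII-HF leaves DNA mostly uncut after 15 minutes at room temperature. A plasmid or tandem array would call for 37 °C and a gel check.

However, poor cutting lowers a count only when there is something for cutting to release, either supercoils that hinder amplification or linked targets that land in one droplet. Your fragment has free ends and a single target, so it has neither. It is already in the form that a digest is meant to produce.

Leave the enzyme in the freezer. Dilute the fragment into the counting range, add it straight to the mix and generate droplets as usual.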